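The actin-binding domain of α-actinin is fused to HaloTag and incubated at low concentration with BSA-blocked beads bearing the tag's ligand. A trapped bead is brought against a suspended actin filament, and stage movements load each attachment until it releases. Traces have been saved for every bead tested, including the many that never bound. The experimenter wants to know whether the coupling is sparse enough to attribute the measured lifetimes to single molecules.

Consider what an incubation can leave on a bead: no functional protein, covalently linked protein, or protein merely adsorbed to the BSA. Linked protein can bind again and again. Adsorbed protein is probably extracted by its first loading, leaving a bead that binds once and falls silent. Equating binding with activity merges these populations and admits lifetimes that anchor failure may have cut short.

First, measure the unwanted population with mock beads that lack the ligand but receive the same blocking, full fusion, washes and assay. Protein-free and HaloTag-only beads cannot expose it. Existing evidence is only qualitative, so its frequency must come from your mocks.

Second, since only retained molecules can repeat, define activity as two or more separate loaded events. Tighten the washing or the cutoff until mocks almost never pass. Report single-event beads, but drop their lifetimes.

Third, derive the search time. Events arriving randomly at rate k, measured on repeating beads, number zero or one in time T with probability exp(−kT)(1 + kT). At one event per minute, two minutes of verified contact misses about 40% of real molecules, while six misses under 2%.

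Fourth, let f be repeating beads divided by all beads tested. Poisson loading gives f = 1 − exp(−λ), hence mean occupancy λ = −ln(1 − f). Exactly one molecule occurs with probability λexp(−λ), so the share of active beads with several is 1 − λexp(−λ)/f. Dilute until f is about 0.1, making this about 5%. Recompute with single-event beads counted for a conservative estimate.

Fifth, several molecules can release in stages, so record tens of events per bead and keep lifetimes only where release is always single-step. Multistep beads remain active, and their share can exceed the prediction considerably, so compare the two.

Finally, check that activity increases with concentration and that beads agree in lifetime. The derivation assumes observable rebinding of undamaged protein, and it cannot establish that the binding unit is monomeric.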